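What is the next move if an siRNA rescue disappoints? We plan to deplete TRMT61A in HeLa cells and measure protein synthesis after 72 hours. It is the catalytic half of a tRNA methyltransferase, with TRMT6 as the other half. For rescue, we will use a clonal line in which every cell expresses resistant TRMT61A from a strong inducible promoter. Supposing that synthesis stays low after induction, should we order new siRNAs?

Patchy delivery is the usual suspect, but it can't explain failure in a line where every cell expresses the construct. Look instead at the fact that your promoter drives only part of an assembly. When a polypeptide needs another to fold or function, the useful amount is limited by how much of that other is available. The remainder may aggregate or be degraded, even while a blot of whole lysate looks encouraging.

Your induced TRMT61A has only endogenous TRMT6 to join. That might suffice, so this is a suspicion to check. If it doesn't, you will underestimate rescue and may throw away a specific siRNA, only to meet the same failure with its replacement.

Restoring just the depleted subunit can fail even when its partner was never targeted, so try co-expression before blaming off-target effects. Induce TRMT61A with and without added TRMT6, and blot both soluble and total protein. A gain in soluble TRMT61A would point to partner dependence. Then compare knockdown cells given empty vector, TRMT61A, TRMT6 or both against a non-targeting control. Express TRMT6 and the pair without knockdown too, to catch overexpression effects, and use the lowest induction that gives full rescue. Recovery with the pair, but with neither subunit separately, would support a specific phenotype.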